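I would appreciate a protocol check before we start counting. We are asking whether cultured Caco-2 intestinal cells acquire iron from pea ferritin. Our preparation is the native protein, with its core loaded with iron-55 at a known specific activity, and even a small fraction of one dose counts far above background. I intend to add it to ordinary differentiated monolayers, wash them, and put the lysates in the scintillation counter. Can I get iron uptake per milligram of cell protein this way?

A hurried count would mistake ferritin stuck to the cell surface for iron taken inside. With proper washes and a cold control, your direct assay is the right one.

Following a label becomes unreliable when it sits on ferritin's shell. A few GFP tags may represent thousands of iron atoms and might also interfere with binding, so substantial delivery could go unseen. That situation calls for testing whether the carrier rescues iron-starved cells with working vesicle traffic. In your preparation, the label is the iron itself and the shell is untagged. Signal scales with the iron acquired, so ordinary monolayers will do.

1. Pass the ferritin through a size-exclusion column shortly before use to remove loose iron. Count an aliquot and measure its iron content to obtain disintegrations per minute per picomole.
2. Add equal doses in serum-free medium to replicate wells at 37 °C and 4 °C. The cold wells estimate surface binding. Include wells without cells to check for sticking to plastic.
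3. Harvest at several times, such as 15, 30, 60 and 120 minutes, to find the linear range.
4. Wash every well identically with ice-cold buffer, including a chelator wash for loosely bound iron.
5. Lyse the cells, reserve a portion for a protein assay, and count the rest with quench correction under your usual isotope procedures. Scale both measurements to the whole well.
6. Subtract cold-well activity from warm-well activity, divide by the specific activity, and divide again by milligrams of protein. This gives picomoles of iron per milligram.
7. Ultrafilter some spent medium and count the filtrate to check whether iron escaped from the cages during incubation.
8. Repeat with independent cultures and report the mean with its uncertainty.

If warm and cold wells agree, you can report that uptake was below your detection limit under these conditions.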